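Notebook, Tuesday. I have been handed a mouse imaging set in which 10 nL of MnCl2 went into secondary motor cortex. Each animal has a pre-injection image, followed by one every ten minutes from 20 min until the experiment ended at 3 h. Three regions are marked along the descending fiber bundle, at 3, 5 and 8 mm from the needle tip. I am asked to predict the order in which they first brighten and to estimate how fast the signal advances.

My instinct is to rank them by distance, so I should consider when that fails. It fails when one compares, say, 6 h with 24 h after a tiny injection. By then manganese has long since arrived and the source is draining, so a remote direct target can be fading while a nearer one, possibly supplied by a relay, still gains.

These images cover only the first three hours, however, and I am timing first appearance along one bundle. Using about 5 mm/h from optic nerve as a guide, I get arrivals near 36, 60 and 96 min. All fall within the series, so I am watching the journey itself. Distance is the right predictor, and I expect the order to run from nearest to farthest.

Here is what I will do.

1. I will register each mouse's frames to its pre-injection image and normalize intensity, so that movement and drift do not look like arrival.
2. I will find the dark injection core and check each path length along the fibers, since straight lines would underestimate the speed.
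3. I will calculate 100 × (S(t)/S(pre) − 1), where S is the regional mean. The pre-injection reference suits this job because transport is already under way at 30 min.
4. I will define onset as the first of two consecutive frames exceeding three standard deviations of the fluctuation in unlabeled tissue, using the same rule everywhere.
5. I will inspect the tissue beside the nearest region to make sure that local diffusion is not producing its signal.
6. I will regress onset time on path length for each mouse, take the reciprocal of the slope as speed, and summarize across animals.

I will call this an apparent speed, because weak signal crosses a threshold late and the frames are ten minutes apart. The straightforward analysis can go ahead.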